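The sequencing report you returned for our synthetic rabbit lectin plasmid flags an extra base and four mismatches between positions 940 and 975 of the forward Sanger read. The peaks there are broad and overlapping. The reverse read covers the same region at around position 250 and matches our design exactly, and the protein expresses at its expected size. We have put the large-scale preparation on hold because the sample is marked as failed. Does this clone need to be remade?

No, this clone does not need to be remade on that evidence. Sanger reads commonly lose resolution after about 800 to 900 bases, and broad, overlapping peaks produce just this sort of extra base and mismatch. Position 250 of the reverse read is in the most reliable part of a trace, so its exact match is the result to trust. The expected protein size agrees, since a real extra base in the coding region would shift the frame.

The failed status most likely comes from automatic comparison of the untrimmed read. Trim the forward read where its quality falls below about Q20, realign it, and keep both traces with a note explaining the flag. Provided the reverse peaks are clean and the trimmed reads together cover the insert, go ahead with the large-scale preparation.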